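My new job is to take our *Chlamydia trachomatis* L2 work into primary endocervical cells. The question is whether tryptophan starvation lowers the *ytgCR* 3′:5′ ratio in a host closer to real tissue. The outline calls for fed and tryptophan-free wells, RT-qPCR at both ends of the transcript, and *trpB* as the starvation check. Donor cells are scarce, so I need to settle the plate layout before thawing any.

Chlamydiae can be starved enough to induce *trpRBA* while their *ytgCR* ratio stays put. That is how L2 responds to tryptophan-free medium in a standard cell line, even though indolmycin and interferon-gamma each bring the ratio down. With the outlined wells, I could see a fine *trpB* response and a flat ratio, then blame the primary cells for a shortcoming of the treatment.

So I need a third set of wells, with 120 µM indolmycin in tryptophan-free medium to block tRNA charging directly. All three sets must share a donor and a timetable. I'll borrow the HeLa window of 8 to 28 hours after infection, put my amplicons on either side of the three consecutive tryptophan codons, and read *trpB* from the same RNA.

I can't assume the pattern carries over to primary cells, so a matching HeLa plate will check my drug and primers. Two flat treatments will mean troubleshooting, two falls will mean medium is enough, and a fall only with indolmycin will mean the drug stays. I'll thaw enough for three conditions.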